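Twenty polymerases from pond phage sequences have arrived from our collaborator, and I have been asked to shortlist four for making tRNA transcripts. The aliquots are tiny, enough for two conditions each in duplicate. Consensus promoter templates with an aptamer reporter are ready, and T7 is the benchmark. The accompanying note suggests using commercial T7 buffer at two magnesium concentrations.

With only two conditions, what could most distort my shortlist? I think it is pH. Both suggested mixes are mildly alkaline, yet some of these proteins might work best near 6.5, making perhaps two to six times as much RNA there. That would easily reorder the list. Compromising at 7.0 is no use, because the rise can be so steep that I would miss most of it.

My two conditions will therefore be 40 mM MES at 6.5 and HEPES at 7.5, both at 37 °C. I'll set the pH warm, with NTPs and magnesium already in. T7 gets both as well. Afterward I'll dilute everything into identical neutral dye buffer to keep the reporter comparable, subtract blanks, and express each enzyme's higher value relative to T7's higher value.

There is too little evidence to predict how many will prefer acid, but this plate will give me a first look. I'll request more of the weakly active ones for half-unit titrations from 6 to 9 before ruling them out. Magnesium comes later, and the final four must earn their places by mass of full-length tRNA.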